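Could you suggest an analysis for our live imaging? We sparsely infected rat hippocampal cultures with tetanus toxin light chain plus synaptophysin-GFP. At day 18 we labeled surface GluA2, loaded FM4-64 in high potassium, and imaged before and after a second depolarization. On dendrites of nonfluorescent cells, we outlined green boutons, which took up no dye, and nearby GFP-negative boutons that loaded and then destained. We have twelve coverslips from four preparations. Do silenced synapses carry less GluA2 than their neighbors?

Go ahead with the paired comparison along each dendrite. Neighbors are misleading when absence of GFP is the only evidence that they work, because the toxin can cleave VAMP2 at expression levels too low to reveal the reporter. Each of your controls took up and released FM dye, so you have shown directly that it recycles vesicles. You need no additional cultures for this question.

1. Finalize the outlines with the GluA2 channel hidden, so receptor brightness cannot influence selection. Drop contacts where overlapping boutons make the partner ambiguous.
2. Measure background-subtracted, integrated GluA2 intensity at each contact, using the same region size and settings for both classes. Keep contacts with little or no receptor signal, since they may be the effect you are looking for.
3. For each dendrite, subtract the mean of its active synapses from the mean of its silenced synapses. This pairing holds the postsynaptic cell and the surrounding network constant. If labeling brightness varies between sessions, divide the difference by the average of those two means.
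4. Average the differences within each cell, then each coverslip, then each preparation. Synapses sharing a cell or dish are not independent replicates.
5. Plot the four preparation values and report their mean with a 95% confidence interval. With four values, this is the mean ± 3.18 × SD/2, where SD is their standard deviation.

An interval entirely below zero supports lower surface GluA2 at silenced synapses than at active ones on the same dendrite. A narrow interval around zero argues against a large local effect, and you can read it at face value. If the interval includes both zero and changes you would care about, you need more preparations to settle the question.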